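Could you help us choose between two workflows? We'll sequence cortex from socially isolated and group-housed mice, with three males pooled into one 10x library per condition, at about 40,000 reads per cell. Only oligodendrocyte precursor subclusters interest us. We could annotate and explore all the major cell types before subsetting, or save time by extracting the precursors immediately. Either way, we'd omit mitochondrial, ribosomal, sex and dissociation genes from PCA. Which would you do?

Consider what else separates your groups: each is captured and amplified once, apart from the other. Any bias in such a step is inherited by the whole sample. Seen within one population it resembles a specific response, and it only looks odd when unrelated populations show it too.

With the precursors alone, you could therefore mistake a cluster built on library differences for an effect of isolation. The microglia, astrocytes and vascular cells are your comparison, so take the first route.

Use it to compare libraries separately in each major type. Note every gene that changes more than twofold, with the same sign everywhere, and read through the result. A recognisable pathway may be real and should be retained, whereas a short miscellany suggests an artifact.

Expect that Cmss1 and Cdk8 may turn up. These innocent-looking genes can be elevated across a single mouse library and warp its subclusters, and none of your four categories covers them. They don't affect every dataset, but I would list them routinely beside Gm42418 and Malat1.

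Then extract the precursors and strike those four, your usual list and the reviewed suspects from the variable features before scaling and PCA. Don't delete their counts. Run a version without the exclusions as well, and check that any isolation-associated cluster appears in both, with markers that belong together.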